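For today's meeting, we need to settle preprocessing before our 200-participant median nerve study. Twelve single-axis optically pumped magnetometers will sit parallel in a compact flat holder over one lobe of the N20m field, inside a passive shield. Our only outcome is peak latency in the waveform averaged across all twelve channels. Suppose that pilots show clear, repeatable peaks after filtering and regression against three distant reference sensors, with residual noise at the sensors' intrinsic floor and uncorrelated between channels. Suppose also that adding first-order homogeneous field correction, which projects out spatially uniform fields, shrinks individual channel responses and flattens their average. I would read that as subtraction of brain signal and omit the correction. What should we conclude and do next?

What the correction does here follows from the holder's geometry. All twelve sensors point the same way, so any uniform field gives the same reading in every channel. Projecting out that pattern amounts to subtracting the across-channel mean at each instant. The study's outcome is taken from that very mean, which must then be zero, apart from small departures due to modelled gains or orientations.

Over one lobe of the N20m field, the brain signal has the same sign across the array and therefore a large common component. The correction removes it and leaves only the differences between channels. Smaller individual responses and a flat average are exactly what should result. However, the average would flatten whatever its origin, so flattening alone cannot show that the removed signal was neural.

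Could the peak instead be uniform interference? Room fields are not generally locked to stimulation, and the distant references should capture much of what enters the shield. Any substantial ongoing remainder would correlate the channels, whereas the residual noise is uncorrelated and at the intrinsic floor. A stimulator artefact would be time locked, but is expected around the pulse itself, and nothing described suggests that it is imitating a distinct peak some twenty milliseconds later. Reference regression could remove brain signal if the references sensed it, but cortical fields fall steeply with distance and clear peaks survive that step.

Nor is there a good case for keeping the correction as insurance against noisier sessions among 200 participants, since it would erase their outcome too. Covering both lobes or adding sensing directions would make it more usable, but would mean redesigning a working measurement to remove noise that the pilots do not show.

The cancellation is mathematically certain, and it is very likely that the lost response is brain signal. The meeting should omit homogeneous field correction, fix the piloted filtering and reference regression as the pipeline, and start the study.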